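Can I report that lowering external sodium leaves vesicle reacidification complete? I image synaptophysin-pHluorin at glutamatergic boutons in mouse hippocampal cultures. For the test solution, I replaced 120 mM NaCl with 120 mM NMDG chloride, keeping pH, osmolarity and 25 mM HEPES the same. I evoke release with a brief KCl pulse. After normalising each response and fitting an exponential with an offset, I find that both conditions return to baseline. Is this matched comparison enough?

Yes, for that endpoint. Matching HEPES becomes insufficient when chloride is replaced, because the final pH of recycled glutamatergic vesicles then becomes sensitive to trapped buffer. Gluconate can thus leave a plateau that vanishes with less HEPES, although acidification stays slow.

Your substitute is NMDG chloride, so vesicles capture the usual amount of chloride in both conditions. You have no reason to add a buffer series. Compare the fitted offsets across independent cultures, give their confidence intervals, and report that recovery was complete within your measurement precision.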